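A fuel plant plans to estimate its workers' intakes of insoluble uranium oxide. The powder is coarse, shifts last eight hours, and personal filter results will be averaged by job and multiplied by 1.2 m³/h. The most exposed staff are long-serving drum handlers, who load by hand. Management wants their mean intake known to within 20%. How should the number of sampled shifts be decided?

Model answer. The target concerns intake, but every proposed replicate measures something a step removed from it. Repetition shrinks random scatter. It leaves untouched any error shared by all the replicates, such as a collector that misses part of the material or a conversion factor that doesn't suit the subjects.

In this plant, the inlet may undersample large particles, the job average may conceal a heavily exposed individual, and manual loading may demand more air than is assumed. Such errors probably contribute to the gap in mineral sands work, where thorium bioassay can indicate three to four times the air-based intake. For uranium oxide this is only a suspicion, but a narrow confidence interval could surround a value that is much too low.

The handlers' air estimates therefore need an independent check before any shift count can promise 20%. Measure particle size and validate the sampler for it. Sample individuals repeatedly, reviewing the group if its geometric standard deviation reaches 2.5, and use 1.7 m³/h for heavy work. Where the predicted signal is detectable, obtain repeated 24-hour urines or lung counts, subtract background from unexposed controls, and convert to intake with the ICRP uranium model. Compare the two estimates over the same period, investigate any persistent gap, and then calculate the number of shifts from the corrected data's scatter.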